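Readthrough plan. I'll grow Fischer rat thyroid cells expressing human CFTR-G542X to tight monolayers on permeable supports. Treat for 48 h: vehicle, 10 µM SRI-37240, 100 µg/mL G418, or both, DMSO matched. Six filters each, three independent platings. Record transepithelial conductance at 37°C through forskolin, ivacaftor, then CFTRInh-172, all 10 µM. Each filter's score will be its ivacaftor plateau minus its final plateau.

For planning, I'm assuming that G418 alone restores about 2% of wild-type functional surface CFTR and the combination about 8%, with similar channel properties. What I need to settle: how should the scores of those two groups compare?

We can draw the monolayer as parallel pathways: rescued CFTR, native channels and the leak between cells. Their conductances add, so two days of treatment could raise the total by loosening junctions or changing native channels. Our score, though, is the drop after CFTRInh-172, and any steady background appears in both plateaus and cancels. To distort the comparison, another pathway would have to respond to the inhibitor, or drift during those few minutes, by an amount comparable to the CFTR signal. Fischer rat thyroid cells have very little native cAMP-activated chloride conductance, so that is unlikely in tight monolayers with stable plateaus. The vehicle filters show us the floor, which matters most for the smaller G418 signal.

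Next we ask whether the drop is proportional to functional CFTR. Apical conductance is channel number times open probability times single-channel conductance. With similar channel properties, forskolin and ivacaftor multiply both groups by about the same factor, and incomplete block also removes the same fraction from each. The basolateral membrane lies in series and could compress the response, but only once apical conductance becomes a substantial fraction of its own. At 2% and 8% of wild-type levels, we would expect any compression to be modest.

So the combination should score about four times as high as G418 alone, following the ratio of 8% to 2%. The raw ivacaftor plateaus may differ by less because they include background conductance, but our subtraction is the appropriate way to recover the roughly fourfold difference.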